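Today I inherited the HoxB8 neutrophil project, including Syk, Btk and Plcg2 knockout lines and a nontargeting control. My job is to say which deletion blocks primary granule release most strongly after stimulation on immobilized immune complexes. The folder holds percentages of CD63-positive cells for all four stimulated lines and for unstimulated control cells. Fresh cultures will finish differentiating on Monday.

Each percentage comes from CD63 already on the surface plus whatever granules and other vesicles delivered during stimulation. I only want the granule contribution. A knockout could lose all induced myeloperoxidase (MPO) release and still have about half as many positive cells as the control. That needn't happen with every deletion, and it is thinly documented, so I need cargo data from each line.

These deletions can also depress resting CD63. Monday's plate therefore gets unstimulated and stimulated wells for all four genotypes, matched for cell number and time. I'll treat it as a pilot, since MPO might only double, and use its scatter to plan at least three independent runs.

From each chilled, spun plate, supernatants go to the MPO ELISA, initially diluted 1:40, and cells get viability, Ly6G and CD63 stains. I'll subtract each genotype's own baseline, express the remainder as a percentage of the control's, and take that from 100.

MPO inhibition sets my ranking. I'll list resting CD63 and its fold rise beside it, and check any disagreement with elastase.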